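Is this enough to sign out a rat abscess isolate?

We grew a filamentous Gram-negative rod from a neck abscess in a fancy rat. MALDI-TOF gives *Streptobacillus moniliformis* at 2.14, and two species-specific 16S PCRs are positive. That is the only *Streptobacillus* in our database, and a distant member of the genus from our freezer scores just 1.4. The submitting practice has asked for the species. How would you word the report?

A score over 2.0 plus positive PCRs would normally be signed out, but with your database that establishes only the genus. A sister species at roughly 90% genome identity can share the peaks and primer sites, and it has no entry to outscore the familiar one. Your freezer strain is too distant to test this.

Report "*Streptobacillus* sp.", with presumptive *S. moniliformis* in the comments. The rat origin does not settle it, and neither will biochemistry.

To finish, obtain near-full-length 16S covering the first 300 bases. Look for about 99.8% identity or more to the type strain, as sisters can top 98%. Then confirm that the isolate sits inside the species cluster on a bootstrapped maximum-likelihood tree of concatenated *groEL*, *recA* and *gyrB*, using type strains and verified isolates. If doubt remains, reciprocal average nucleotide identity decides it at 95–96%.

Reports of this miscall are few and inconsistent, so check locally. Add confirmed spectra and see whether the closest relative separates by both score and dendrogram.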